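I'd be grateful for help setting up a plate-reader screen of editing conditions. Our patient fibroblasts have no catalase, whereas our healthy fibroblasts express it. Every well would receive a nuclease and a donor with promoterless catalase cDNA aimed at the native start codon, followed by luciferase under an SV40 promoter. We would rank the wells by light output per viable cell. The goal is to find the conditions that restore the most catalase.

Your luciferase can glow without any catalase being made. At SH2D1A in patient T cells, GFP with its own EFS promoter marks roughly half the cells despite no return of the protein SAP. Whether your construct shares that fault is open, but if so, bright wells would be false winners.

First treat deficient fibroblasts with donor, with and without nuclease, and include healthy and unedited cells. After five days or so, stain for both catalase and luciferase by flow cytometry. Launch the screen only if the fractions match, require nuclease and show healthy catalase levels.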